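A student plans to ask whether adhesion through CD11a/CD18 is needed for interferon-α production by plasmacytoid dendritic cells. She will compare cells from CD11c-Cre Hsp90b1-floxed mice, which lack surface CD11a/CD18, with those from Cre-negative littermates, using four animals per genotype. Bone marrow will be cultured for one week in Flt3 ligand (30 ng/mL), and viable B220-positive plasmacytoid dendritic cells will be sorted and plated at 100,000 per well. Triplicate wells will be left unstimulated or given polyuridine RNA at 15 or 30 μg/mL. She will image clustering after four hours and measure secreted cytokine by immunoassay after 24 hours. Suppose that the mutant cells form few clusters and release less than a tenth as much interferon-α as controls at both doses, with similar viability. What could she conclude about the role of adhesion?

She could conclude that Hsp90b1 is needed for normal clustering and interferon-α release, but not that adhesion is needed for the interferon response.

Could the mutant cells also be defective in sensing the RNA? Here that is expected. The deleted gene encodes gp96, an endoplasmic reticulum chaperone that folds both CD11a/CD18 and most Toll-like receptors, including TLR7, the receptor for polyuridine. Cells without functional TLR7 would make very little interferon-α at either dose even if they adhered perfectly. Poor clustering could itself partly reflect failed activation. Similar viability and littermate controls cannot separate these explanations, and switching to CpG DNA would not help because TLR9 also depends on gp96.

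To test adhesion, she should stimulate wild-type cells with a CD11a-blocking antibody or an isotype control, or use CD11a-deficient (Itgal knockout) cells, and confirm that TLR7 levels and early signalling are preserved. Reduced clustering and interferon-α under those conditions would support a role for CD11a/CD18.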